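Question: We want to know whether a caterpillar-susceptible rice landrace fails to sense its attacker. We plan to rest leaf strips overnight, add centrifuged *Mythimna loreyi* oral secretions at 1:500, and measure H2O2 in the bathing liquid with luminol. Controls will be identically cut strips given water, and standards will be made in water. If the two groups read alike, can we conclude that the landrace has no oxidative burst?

Best answer: Most people would ask whether wounding masks the response, but your strips are rested overnight and your controls are cut the same way.

I would look instead at the crude fluid that follows your sample into the detection reaction. Such mixtures often hinder the reporting chemistry, while clean standards carry on working and make the assay seem healthy. Blood analysts meet this when measuring oxidised glutathione: samples extracted with dichloromethane read low against unextracted standards, probably because traces of solvent slow the measuring enzyme.

Your carryover is the secretion, and only the treated tubes contain it. They could hold more peroxide than the controls and shine no brighter, so you might call a responsive plant insensitive.

So no, you can't conclude that. Crude *M. loreyi* secretions suppress luminol light even at 1:500, enough to hide the whole burst of rice strips. Further dilution weakens the stimulus too, and heating is unlikely to help, since the interference appears to come from small molecules. Dialyze unheated secretions against cold water using a 3.5 kDa membrane, and apply what stays inside at 1:100. Read before treatment and at one, three and five hours. Before believing a negative, confirm that 2 µM H2O2 adds about as much light in that preparation as in water. Even then, limit your claim to the large elicitors that dialysis retains.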